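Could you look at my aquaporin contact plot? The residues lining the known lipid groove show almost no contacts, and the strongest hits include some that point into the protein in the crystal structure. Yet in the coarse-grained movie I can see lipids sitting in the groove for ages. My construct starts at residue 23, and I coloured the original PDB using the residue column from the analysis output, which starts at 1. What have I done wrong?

You have almost certainly coloured the wrong residues. The analysis counts from 1 and your PDB starts at 23, so every value lands 22 residues too early. The simulation shouldn't need repeating.

1. Add 22 to the output's residue column, then recolour a fresh PDB with the B-factors zeroed.
2. Check that residue names match at the start, middle and end. The two NPA motifs make handy landmarks.
3. If the match drifts, look for missing residues or numbering that continues across the tetramer, and map each chain by sequence alignment.

The groove should now light up. If it doesn't, pick a frame with a lipid sitting there and check that your selection includes its tail beads and that the distance calculation handles periodic boundaries.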